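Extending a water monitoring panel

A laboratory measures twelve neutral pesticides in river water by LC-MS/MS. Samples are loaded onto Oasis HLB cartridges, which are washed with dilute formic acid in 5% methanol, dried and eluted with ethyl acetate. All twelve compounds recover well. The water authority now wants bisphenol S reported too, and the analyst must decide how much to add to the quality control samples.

Before choosing an amount, compare sorbents. Under these conditions HLB can lose most of certain phenolic or acidic compounds, including bisphenol S, while recovering the rest of a panel fully. Bond Elut Plexa can do much better for these compounds, yet much worse for some polar neutrals. The evidence is limited and comes from urine, so river water needs its own check.

On each sorbent, extract blanks, three portions spiked with the whole panel beforehand, and three spiked afterwards. Use a labeled analog if the water already contains the compound.

Recovery (%) = 100 × pre-extraction spike area / post-extraction spike area.

Where recovery is low, analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two was poorly retained, whereas analyte in the last was incompletely eluted. Change the sorbent or eluent accordingly, since a larger spike does nothing for real samples.

Finally, divide the post-extraction spike area by that of a solvent standard. Multiply this matrix factor by fractional recovery, and choose control levels from the signal that remains.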